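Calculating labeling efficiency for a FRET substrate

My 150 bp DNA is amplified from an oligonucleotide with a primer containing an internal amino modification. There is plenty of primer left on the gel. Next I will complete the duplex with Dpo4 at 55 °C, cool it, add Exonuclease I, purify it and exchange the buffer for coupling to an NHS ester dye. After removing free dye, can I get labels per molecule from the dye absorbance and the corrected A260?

A ratio taken from that preparation could count dye on primer dimers as dye on your substrate. Short duplexes with the amino group carry more label per base pair, so the efficiency would look too high.

They can arise during digestion itself. Dpo4 keeps working at 37 °C and has dNTPs available to extend weakly paired primers. Exonuclease I leaves the double-stranded products alone, and a column may retain them. Even a vanishing primer band does not prove that digestion won.

Remove the polymerase and nucleotides on a column directly after the 55 °C incubation, since Dpo4 survives brief heating. You could omit this only with undetectable primers. Add ThermoPol buffer to 1X and 0.5 µl of Thermolabile Exonuclease I per 100 µl. Give it 4 minutes at 37 °C, hold on ice, inactivate for 1 minute at 80 °C and repurify.

Dimer yields are undocumented, so look for new short bands on native and denaturing gels. If there are none, label the DNA and divide dye molarity by duplex molarity.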